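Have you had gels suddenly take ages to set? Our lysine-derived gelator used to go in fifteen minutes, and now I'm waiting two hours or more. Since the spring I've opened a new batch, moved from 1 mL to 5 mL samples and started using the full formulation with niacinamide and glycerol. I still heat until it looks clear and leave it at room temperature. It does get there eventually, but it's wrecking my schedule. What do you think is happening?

My first suspect is the full formulation, with the larger volume adding to the delay. Slower cooling alone is unlikely to turn fifteen minutes into two hours at 5 mL. I'd consider these in order:

1. The additives are slowing assembly. Niacinamide is a hydrotrope and can keep more gelator dissolved, while glycerol changes solubility and raises viscosity. Try 25 to 50% more gelator, or reduce whichever additive is responsible.
2. The larger samples have a different thermal history. They cool more slowly and may not get as hot. Hold them for five minutes after clearing, then stand them in a room temperature water bath or dispense them hot into 1 mL portions.
3. The new batch differs. Residual solvent, water or salt means less gelator per weighing, and leftover acid or base can change its ionisation. Compare NMR spectra and, if aqueous, sample pH, then dry, repurify or adjust as needed.

You can separate these in one afternoon. Using the new batch, make the original and full formulations at both 1 mL and 5 mL. If only the full formulations are slow, it's the additives, so test each separately next. If only the large samples lag, it's scale. If even the original 1 mL recipe is slow, suspect the batch, and compare it with any old material you have left. Put them all in the same spot and note the temperature, since a lab that has warmed since spring can also slow setting considerably. Check by gently tilting every ten minutes, as repeated inversion breaks the developing network.

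If the recipe has to stay fixed, try ten minutes in cool water, or seed the cooled liquid with a speck of set gel to bypass the wait for nucleation. Both can change the texture, so check the result and then stick to one method. Failing that, make them last thing and use them at a consistent age the next morning.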